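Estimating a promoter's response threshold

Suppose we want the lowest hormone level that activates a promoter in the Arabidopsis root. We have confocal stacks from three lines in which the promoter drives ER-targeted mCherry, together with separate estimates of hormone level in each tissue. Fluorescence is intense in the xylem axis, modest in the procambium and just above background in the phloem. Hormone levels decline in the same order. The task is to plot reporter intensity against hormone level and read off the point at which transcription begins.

The curve is meaningful only if each cell made the protein it contains. An ER-targeted construct can also yield free mCherry, possibly through incomplete targeting or an internal start codon that skips the signal peptide. At about 27 kDa, this protein passes readily through plasmodesmata. The resulting halo can make a sharp response look graded and its threshold too low. Independent lines share the construct and reproduce the error, while untransformed roots test only autofluorescence. Establish the boundary before fitting anything.

1. Collect thin confocal sections at high magnification through the nuclei of the dim cells. Set the exposure for these cells, even if the xylem saturates.
2. Score each tissue separately. This is the decisive step. ER signal forms a network and a ring around a dark nucleus, whereas free protein fills the nucleus and cytoplasm. Haze that ignores cell outlines suggests optical spillover.
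3. Using unsaturated images, compare intensity with distance from the xylem. Declining nuclear and cytoplasmic signal points to movement. The decline alone could equally reflect graded transcription.
4. Assign expression only to cells with clear ER signal, allowing for protein inherited through division. Report cells with only free signal as probable recipients in which weak expression is not excluded, and do not fit their intensities as promoter output.
5. Drive ER-targeted CFP, ER-targeted YFP or a bulky tandem fluorophore from the same promoter. If the halo disappears at comparable sensitivity, it was probably an artifact. RNA in situ hybridization provides an independent test.

Estimate the threshold from the verified pattern, preferably using the replacement reporter. The mobile fraction and its range have not been quantified, so no cutoff or correction factor can rescue the original curve. Removing the internal start codon is an unproven remedy. The halo may be negligible with weak promoters or symplastically isolated cells, so inspect each reporter before assuming it has one.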